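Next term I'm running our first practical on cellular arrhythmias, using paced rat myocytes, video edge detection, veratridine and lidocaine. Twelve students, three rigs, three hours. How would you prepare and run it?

I'd have three groups of four record baseline, veratridine, then veratridine plus lidocaine, rotating through microscope, perfusion, acquisition and notes.

Rehearse on all three rigs beforehand, because veratridine's useful window is narrow. Paced cells gain sodium with every beat, so very little may be enough, and too much causes irreversible contracture. Start around 20 nM, a mouse starting dose that may need adjusting for rat. Work upward in small steps, allowing a few minutes each, until relaxation slows and aftercontractions appear in cells that still relengthen fully. Go lower if they progressively shorten. Try lidocaine at 20 to 50 µM, remembering that higher concentrations can stop cells following the stimulus. Save these recordings in case the class isolation fails.

Isolate cells that morning, restore calcium gradually and keep them at room temperature. Prepare the dilutions yourself, since veratridine is a potent neurotoxin, and provide gloves, eye protection and labeled waste containers. Use Tyrode's with 1 mM calcium, pacing at 0.5 to 1 Hz and about 1.5 times threshold.

Allow 25 minutes for briefing, 30 for finding and tracking cells, 80 for experiments and 45 for analysis and discussion. Record two minutes of baseline, add lidocaine as soon as aftercontractions appear, and follow for five minutes. Each group should also try veratridine alone and lidocaine pretreatment, which is usually more dependable than reversal. Pool shortening, relaxation time and aftercontractions per minute across the class.

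Use fresh cells and rinse the lines thoroughly between runs. Have students check that a quiet cell still follows pacing, since loss of excitability is easily mistaken for a cure.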